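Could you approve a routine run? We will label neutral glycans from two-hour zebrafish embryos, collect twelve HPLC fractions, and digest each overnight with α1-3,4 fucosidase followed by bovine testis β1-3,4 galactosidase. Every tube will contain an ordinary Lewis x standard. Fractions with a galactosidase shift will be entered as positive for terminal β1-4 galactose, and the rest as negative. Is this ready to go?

Dead enzyme is the usual fear, but your internal standard would reveal that.

I am more interested in your negative column, which assumes that one test responds to every form of its target. Whatever falls outside a test's recognition gets recorded as nothing. Microscopists looking for whole scabies mites, eggs and droppings can dismiss chopped mites and broken shells as debris, and so call an infested scraping clear.

Your galactosidase is that microscopist, and your standard is an intact mite. Success with it shows only that galactose can be removed from GlcNAc. Fractions holding a less familiar form could be wrongly entered as negative.

Zebrafish have such a form. An extra β1-4 galactose can sit on the Lewis x galactose, and this Galβ1-4Gal cap resists the bovine enzyme while also blocking your fucosidase. So amend the plan before running it. Reserve some of each fraction for LC-MS, and flag hexoses beyond three core mannoses and one galactose per antenna. Follow these up by MS/MS, then use authentic standards to settle linkage. Confirm positives with a β1-4-specific enzyme, since the bovine one also cuts β1-3. Enter "absent" only when the evidence excludes terminal β1-4 galactose from every peak, and give other unshifted fractions a third column, "resistant, unresolved".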